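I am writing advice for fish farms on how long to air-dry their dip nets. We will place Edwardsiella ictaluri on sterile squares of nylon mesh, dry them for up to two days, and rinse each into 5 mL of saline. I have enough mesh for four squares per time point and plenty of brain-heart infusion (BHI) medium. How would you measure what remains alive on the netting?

The routine approach is to spot the rinses on plain BHI agar, but E. ictaluri can grow there in patches without giving single colonies. The suspected cause is peroxide in the agar, which dense populations clear and scattered cells cannot. Your late rinses will probably hold the fewest cells, so a net could appear clean while still carrying live bacteria.

Use agar containing 100 U/mL bovine liver catalase throughout, including at time zero, because it restores individual colonies.

1. Autoclave the BHI agar and let it fall to 45–50 °C to protect the enzyme. Gently mix in newly dissolved, filter-sterilized catalase at 100,000 U per litre, which is 20 mg of a 5,000 U/mg powder. Pour immediately and keep the plates chilled, away from light.
2. Run a pilot on agar with and without catalase, using both a broth culture and a rinse from dried mesh. The supplement is supported by practical observation of one strain, and that does not establish its effect on dried cells. It is dispensable if both agars give matching, well-separated counts.
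3. Confirm that each tenfold dilution gives about a tenth as many colonies. If supplemented plates jump from patches to blanks, test the enzyme for bubbling in hydrogen peroxide and remake them.
4. Prepare the four squares at each time from independent cultures. Rinse them identically, then spot undiluted rinse and tenfold dilutions on one agar batch.
5. Hold the plates at 30 °C, examine them after a night and at 48 hours, and count once no more colonies are appearing.
6. Calculate CFU per square as mean separate colonies × dilution factor × 5 mL ÷ spot volume in mL. Compare with time zero, and report blank undiluted spots as below detection.

Used farm nets may later require selective agar. Include catalase there as well, and measure pure-culture recovery against nonselective catalase plates. Agreement with plain BHI could merely mean that both media miss survivors.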